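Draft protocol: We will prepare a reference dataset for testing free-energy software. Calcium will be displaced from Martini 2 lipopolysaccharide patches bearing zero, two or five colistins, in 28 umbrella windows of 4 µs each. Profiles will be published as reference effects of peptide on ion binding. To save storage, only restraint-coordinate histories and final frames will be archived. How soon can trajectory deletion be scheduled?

Comments: The archive would retain the controlled variable but no record of how anything else moved. A biased system can stop flowing while that variable looks perfectly healthy, and a single frame cannot establish mobility.

Here, withdrawing calcium can freeze the nearby sugars, ions and water, and patches richer in colistin succumb at milder depletion. The published peptide effect might therefore have the wrong sign, and deletion would remove the means of finding out. Schedule it after these steps:

1. Run an unbiased, peptide-free patch to establish normal mobility.
2. For every window, save separate lateral density maps of calcium, core sugars and headgroup water, averaged over the last microsecond.
3. Calculate lipid A phosphate root mean square fluctuations over that interval, and plot their mean against calcium density.
4. Record where maps sharpen and fluctuations fall at each loading, comparing early and late blocks.
5. Mark frozen ranges on the profiles, and describe differences as displacement effects only where all loadings are mobile.
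6. Archive these diagnostics with the profiles, and then delete the trajectories.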